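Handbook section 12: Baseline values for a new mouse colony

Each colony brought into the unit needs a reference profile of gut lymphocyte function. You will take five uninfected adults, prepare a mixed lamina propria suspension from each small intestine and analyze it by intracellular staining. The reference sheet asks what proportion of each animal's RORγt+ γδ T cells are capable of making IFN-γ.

1. Incubate the suspension with IL-23 (40 ng/ml) for 3 hours. This priming reveals IFN-γ production that is negligible with PMA/ionomycin or anti-CD3 alone. IL-12 (20 ng/ml) uncovers fewer producers.
2. Add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 μl/ml) for 3.5 more hours, to drive cytokine synthesis and block secretion.
3. Stain viability and surface markers, then RORγt, IFN-γ and IL-17A, because some responders make both cytokines.
4. Enter the total IFN-γ+ percentage of live RORγt+ γδ T cells as "capacity after IL-23 priming."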